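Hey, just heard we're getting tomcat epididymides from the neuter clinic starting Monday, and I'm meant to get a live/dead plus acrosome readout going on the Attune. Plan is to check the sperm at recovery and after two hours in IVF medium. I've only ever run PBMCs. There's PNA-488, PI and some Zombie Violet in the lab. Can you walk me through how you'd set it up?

I'd use PNA-488 and PI on unfixed sperm, which needs no washes after staining. PI marks dead cells, and PNA marks reacted or damaged acrosomes.

- Dissect the cauda and vas away from blood vessels, make several cuts in 0.5 to 1 mL of warm HEPES-buffered medium, and allow 10 minutes at 37°C for swim-out. Strain at 40 µm, count and check motility.
- Take your baseline aliquot, then incubate the rest in equilibrated IVF medium at 38.5°C in 5% CO2.
- At each time point, stain 300 µL at about a million sperm per mL with 1 µg/mL PNA for 10 minutes, warm and dark. Add PI at 5 µg/mL for the last five. Titrate both on your first sample.
- Prepare unstained and single-stained controls, using sperm frozen and thawed without cryoprotectant as positives. A tube given 10 µM A23187 for 30 minutes helps locate reacted cells.
- Read PNA in BL1 and PI in YL2, or BL3 without a yellow laser. Run at 25 to 100 µL/min and collect 10,000 sperm. Lower your PBMC threshold and expect a broad, oddly shaped scatter cloud.
- Gate sperm, then singlets, then plot PNA against PI. Report percent live and percent PNA positive among live cells.

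Debris, cytoplasmic droplets and red cells are all double negative, so they can pass as live, intact sperm. If you can borrow Hoechst 33342, add about 1 µg/mL and gate on DNA-positive events in VL1. Motile sperm can also clump in IVF medium and get gated out, faking a viability drop. Recheck motility at two hours, and if percent live is clearly below percent motile, check a drop under the microscope and compare the Attune's counts per microlitre.

Zombie Violet is better if you have to run later. Use it in place of PI and Hoechst, starting at 1:500 for 15 minutes in protein-free PBS, then wash, stain with PNA, wash and fix in 1 to 2% formaldehyde. Wash out the fixative before overnight storage.

If clumping is skewing viability, stain with Zombie, fix and wash, then disperse with 1% Triton X-100 for 10 minutes. Wash, resuspend in Accumax and only then add PNA. Permeabilizing reverses the readout, so PNA-bright now means acrosome-intact. This is adapted from a stallion protocol, so check it against motility and microscopy in cats.

Ask the clinic to refrigerate the tissue in saline and note ages, since young kittens may yield no sperm.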